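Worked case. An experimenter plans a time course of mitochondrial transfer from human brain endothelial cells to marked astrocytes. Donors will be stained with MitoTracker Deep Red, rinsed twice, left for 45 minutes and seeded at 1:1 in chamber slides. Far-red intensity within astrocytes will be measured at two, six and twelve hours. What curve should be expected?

The design attributes all label at a destination to one route of travel. If a second route exists, its traffic is added to the first. Brain mapping offers an example: tracer injected into the cerebellar nuclei can reach an adjacent group of neurons, probably along a fibre bundle, so that their connections are mistaken for cerebellar ones.

Here the second route is diffusion. Dye continues to leave rinsed donors and collects in the astrocytes' native mitochondria. Expect signal in many cells, probably appearing early and building, even if few organelles move. Its size must be measured, but the curve will overstate transfer.

A meaningful curve requires donors that have spent about a day in dye-free medium. Stain on the preceding day, rinse with PBS and wash five times with growth medium. Replace the 45-minute pause with 24 hours in the flask, then harvest and wash the pellet twice. At each time point, include astrocytes separated from donors by a 0.4 µm insert to measure any remaining passive staining.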